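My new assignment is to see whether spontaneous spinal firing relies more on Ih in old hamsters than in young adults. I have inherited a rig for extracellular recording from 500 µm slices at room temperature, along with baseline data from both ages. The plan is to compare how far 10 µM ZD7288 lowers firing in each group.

I need nearly complete block at both ages, or a difference in drug penetration could masquerade as a difference in dependence. In thick, cool cord that can take 70–90 minutes, so I will budget 90 and compare the last five with the predrug rate. That estimate is tentative, especially for hamsters. I will therefore voltage-clamp a few neurons of each age at my recording depth, temperature and flow, follow Ih during application, and choose a time when 1 − I(t)/I(baseline) has flattened near one in both groups.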